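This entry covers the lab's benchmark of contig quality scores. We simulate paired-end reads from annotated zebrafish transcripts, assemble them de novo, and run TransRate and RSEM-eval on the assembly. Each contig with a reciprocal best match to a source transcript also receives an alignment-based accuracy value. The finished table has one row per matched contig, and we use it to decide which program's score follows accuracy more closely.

1. Flag contigs at TransRate's minimum or with RSEM-eval impact scores at or below zero. Check their read counts and containment, because accurate but redundant contigs can lose their reads to longer ones and score at the bottom.
2. Compute each program's Spearman correlation with accuracy on all rows, to describe the scores as delivered.
3. Recompute both without contigs flagged by either program, to compare grading on identical, read-supported rows.
4. Report both comparisons, because removing the pile-up can reverse the ranking. Name a winner only if they agree.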